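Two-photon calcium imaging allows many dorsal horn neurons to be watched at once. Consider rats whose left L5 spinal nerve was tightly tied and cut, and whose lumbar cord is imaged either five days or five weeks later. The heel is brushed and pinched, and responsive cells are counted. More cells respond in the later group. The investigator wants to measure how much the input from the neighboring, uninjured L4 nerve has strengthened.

The extra cells cannot yet be credited to L4. Cut L5 axons can sprout above the ligature, grow around it and rejoin the sciatic nerve, reaching the paw in three to four weeks. The five-week animals may therefore have two routes from heel to cord.

Interrupt the L5 route within the imaging session:

1. Image responses at a marked skin site.
2. Examine the ventral side of the ligature under a dissecting microscope. Young regrowth is translucent and can pass a perfectly intact knot.
3. Free the stump, and cut it and all regrowth at the original injury site.
4. Image the same cells with the same stimuli.
5. Finally, cut the L5 dorsal root centrally and record from filaments 30–50 µm thick, covering most of the root. Sciatic stimulation should activate none.

Responses that survive a confirmed cut can be assigned to spared afferents. Interpret lost responses more cautiously, because re-cutting can also silence spontaneous L5 firing and so change dorsal horn excitability. Report both sets of images.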